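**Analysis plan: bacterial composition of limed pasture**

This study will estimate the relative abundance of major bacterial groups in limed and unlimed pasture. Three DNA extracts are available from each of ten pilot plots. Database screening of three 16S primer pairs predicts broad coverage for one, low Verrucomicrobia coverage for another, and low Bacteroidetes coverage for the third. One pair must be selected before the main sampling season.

No pair will be rejected on predicted coverage alone, and no direction of bias will be assumed. Read share depends on amplification relative to the rest of the sample, so a flagged phylum may prove overrepresented.

**Primary comparison.** Every extract will be sequenced with each pair under production conditions. The same extracts will undergo qPCR for both flagged phyla, the dominant groups and total bacteria (two assays), with plasmid standards and checks of efficiency and melting curves. For each group we will calculate R = read share ÷ (group copies/total bacterial copies). Departures above and below one will both be judged against replicate variation. We will also calculate the rank correlation between read shares and qPCR shares across groups.

**Predictions.** Total mismatch counts and weighted scores will each be compared with the reads. Counts may agree better, but support for this is limited.

**Decision.** We will retain the pair best combining qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Because qPCR is itself imperfect, discrepancies affecting the choice will be checked by shotgun sequencing. R will not serve as a correction factor.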